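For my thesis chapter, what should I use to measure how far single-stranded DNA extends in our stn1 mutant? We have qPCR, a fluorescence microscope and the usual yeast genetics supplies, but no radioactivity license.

Use QAOS (quantitative amplification of single-stranded DNA), a strand-specific qPCR method. A tagged primer anneals at low temperature only to exposed single strands, and you then quantify its extension product.

1. Prepare DNA without heat or alkali. For a temperature-sensitive allele, sample over four hours after shifting.
2. Assay loci at increasing distances, such as Y′ sites about 0.6 and 5 kb in, then single-copy sites 8 to 30 kb in.
3. Calibrate with boiled DNA mixed into native DNA, normalize to total DNA, and plot percent single-stranded against distance.
4. Include wild type, the opposite strand and, ideally, cdc13-1 at 36°C.

QAOS can miss rare, long tracts, which your mutant may have even if it grows well. Since single strands are hypermutable, check by moving CAN1 to sites about 30, 50, 70 and 100 kb in and finding where mutation rates return to those of matched wild types.

If resection stays within the telomeric repeats, QAOS will miss it. Use native in-gel hybridization with a fluorescent C-rich probe instead, with an E. coli exonuclease I control.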